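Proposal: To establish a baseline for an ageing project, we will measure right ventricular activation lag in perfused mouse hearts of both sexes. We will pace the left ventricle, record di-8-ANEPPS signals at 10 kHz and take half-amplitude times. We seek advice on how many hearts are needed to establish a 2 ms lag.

Review: Before choosing a number, consider that the signal comes from a volume but is assigned to a surface. Unresolved neighbours get counted in, as when membrane simulations score ions as bound merely because they lie at the right depth.

Here the septum probably shows through the thin right wall. Upstrokes there often gain a slow second phase that delays half-amplitude times by about 2 ms. That is your entire effect, and more hearts would only make it more convincing.

Please begin with a pilot. Inspect upstroke shapes and retime all sites at the derivative peak, which roughly halves the error. Add unipolar electrograms, since a remaining millisecond may still be artifact. Base the sample size on the electrically confirmed lag and its variability.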